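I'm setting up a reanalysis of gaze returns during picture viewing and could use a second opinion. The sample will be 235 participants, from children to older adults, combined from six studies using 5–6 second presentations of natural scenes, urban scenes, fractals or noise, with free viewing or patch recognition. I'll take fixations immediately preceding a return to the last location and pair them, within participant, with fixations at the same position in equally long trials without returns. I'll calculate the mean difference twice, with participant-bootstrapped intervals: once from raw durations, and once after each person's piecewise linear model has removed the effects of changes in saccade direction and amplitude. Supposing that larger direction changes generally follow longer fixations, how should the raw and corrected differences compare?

Let's draw three fixations, A, B and A again. We are timing B, where the eye must turn through nearly 180° and make a saccade about as long as the one that brought it there. Its matched control has the same place in the sequence but a mixture of turning angles, averaging perhaps 90°. Matching trial position and length leaves that difference intact. If we take an illustrative slope of 0.2–0.4 ms per degree, geometry alone makes B roughly 20–35 ms longer.

Could the amplitude correction cancel that? Returns sit near zero amplitude change, while controls fall on both sides, so a steady slope largely averages out. A bend near zero could contribute, but it would have to be worth tens of milliseconds in the opposite direction to reverse the comparison, and we have no reason to expect that.

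Could the model run short of data, or absorb a real return effect? We get roughly 15–20 fixations per trial, so a few dozen images provide hundreds per person, enough for a few slopes. Noisy individual fits will mostly average out over 235 people. Returns do help determine the fit near 180°, so some return-specific delay could be absorbed, especially with a breakpoint at zero amplitude change. Reversals that undershoot or overshoot also constrain the fit, however. This affects how we interpret a small residual, without changing the direction of the correction.

Taking return minus control, we should expect a positive raw difference and a smaller corrected one, lower by roughly the few tens of milliseconds that geometry predicts. If geometry explains everything, the corrected difference will be near zero. A positive remainder would suggest an additional cost of returning, and a negative one would suggest that returns are quicker than their geometry predicts. We can bootstrap the raw-minus-corrected change within participants to put an interval on that reduction.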